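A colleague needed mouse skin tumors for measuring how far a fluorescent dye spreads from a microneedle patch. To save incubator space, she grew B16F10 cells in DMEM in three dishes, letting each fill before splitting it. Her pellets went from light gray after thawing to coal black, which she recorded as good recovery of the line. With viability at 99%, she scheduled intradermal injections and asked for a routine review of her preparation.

The injections should wait for a new culture. She has read the color change backward, since the early gray pellet was the one more likely to give usable tumors. Blackening after repeated confluence suggests cells that have become dendritic and probably more differentiated and slower growing. Her 99% shows only that they are alive. She risks having tumors too small for the patch, and some mice with none.

She should discard these dishes, thaw again, and split when the cells cover 50–60% of the surface. Over three to five passages, no dish should reach 80%, which is roughly six million cells on a 10 cm plate. That will take more incubator space. Each spin should yield a gray or white pellet, and darkening medium or branching cells should put her on alert. Four days after injecting 2 × 10^5 viable cells, she should expect tumors above 2 mm in over nine-tenths of the mice.

Nobody has established that the change is permanent or that pigment causes it. Even so, a fresh thaw is safer than spending animals on the assumption that this culture will recover.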